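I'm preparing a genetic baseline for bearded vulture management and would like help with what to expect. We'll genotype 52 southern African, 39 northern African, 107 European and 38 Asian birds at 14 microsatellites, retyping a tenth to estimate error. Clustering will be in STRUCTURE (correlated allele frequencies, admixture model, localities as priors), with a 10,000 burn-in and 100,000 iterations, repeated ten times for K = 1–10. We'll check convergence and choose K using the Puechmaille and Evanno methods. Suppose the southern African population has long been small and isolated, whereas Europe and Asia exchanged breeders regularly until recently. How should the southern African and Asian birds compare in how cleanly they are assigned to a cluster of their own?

Let's follow a southern African bird. It may wander widely, but it breeds within the same small population as its ancestors, so it carries alleles whose frequencies have drifted together for generations. An Asian bird may well have European forebears. Since these vultures are long-lived, recently interrupted exchange has had few generations to change that, and sampling catches the genotype fixed at conception.

Could locality priors manufacture a clean Asian cluster? They can sharpen weak structure, but STRUCTURE estimates how informative the localities are, so they are unlikely to make Asia as distinct as a strongly drifted population. Could uneven sampling mislead us? The 107 Europeans may encourage lumping with the 38 Asians, and Evanno often picks only the top split. That affects our choice of K, which the Puechmaille estimators help address, but should not reverse the contrast.

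We should expect southern African birds to be assigned much more cleanly, probably separating at K = 2 with memberships of roughly 0.9 or more. Asian birds should group with Europe at low K and show more mixed membership if their own cluster emerges later. That southern sharpness reflects isolation and drift, and probably accompanies lower diversity.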